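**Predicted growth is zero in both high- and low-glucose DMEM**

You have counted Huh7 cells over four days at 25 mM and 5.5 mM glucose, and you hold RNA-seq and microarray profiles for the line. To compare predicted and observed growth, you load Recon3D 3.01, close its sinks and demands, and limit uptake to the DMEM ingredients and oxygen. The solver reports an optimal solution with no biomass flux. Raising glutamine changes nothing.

**Cause.** Biomass phospholipids are built from the placeholders Rtotal, Rtotal2 and Rtotal3, which the network cannot make from real fatty acyl-CoAs. This blocks lysophosphatidic acid and the phospholipids downstream. At default bounds, a triglyceride sink runs backwards and covers the gap. Do not reopen it, because it provides carbon and energy absent from DMEM.

**Remedy**

1. Keep your closures and the default secretion bounds.
2. Make the essential repair by adding three cytosolic reactions:
   - stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
   - Rtotal-CoA ↔ Rtotal2-CoA
   - Rtotal-CoA ↔ Rtotal3-CoA
3. Replace the assumed equal shares with measured fatty acid proportions if available, keeping CoA balanced.
4. Maximise a temporary demand for each donor, since one blocked donor stops the pool. Check the octadecadienoyl isomer, as human cells cannot synthesise linoleate.
5. Confirm production of phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass.
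6. Shut all uptake and verify that the model produces neither ATP nor carbon. Then remove the test demands and restore the medium.

**Comparing the media.** Bounds calculated as concentration divided by culture time can overstate glucose dependence. If you have no measured uptake rates, apply expression limits.

1. Replace each RNA-seq zero with (gene's array intensity ÷ array median) × RNA-seq median, because one zero can abolish growth. Assign unmatched genes the highest observed value.
2. Score reactions by summing isoenzymes and taking the minimum across subunits.
3. Cap each allowed direction at α × score, leaving reactions without genes alone.
4. Reduce α from a nonlimiting value until the growth pattern matches your counts, and validate this fit on separate data.

**Cautions.** Restored growth does not validate lipid fluxes, and experimental support is thin, so check any lipid prediction by measurement. If your cultures contain serum, represent its lipid uptake explicitly. Test other model versions for the gap before patching them.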